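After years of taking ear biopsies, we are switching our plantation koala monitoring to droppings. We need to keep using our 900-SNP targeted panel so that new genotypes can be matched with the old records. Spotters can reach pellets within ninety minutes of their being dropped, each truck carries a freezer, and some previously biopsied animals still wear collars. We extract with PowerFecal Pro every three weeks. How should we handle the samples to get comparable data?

The usual choice is to freeze each pellet whole and shave its coating later, but that can leave around two-thirds of a panel uncalled even with fresh material. You can get much nearer to biopsy quality by washing off the surface cells before freezing.

Issue tubes preloaded with 800 µL of CD1 lysis buffer, with room for a pellet to tumble. The spotter adds one firm pellet immediately, closes the lid and shakes enough to rinse it all over while leaving it whole. Stress the shaking, because buffer contact alone gains little. The pellet comes out, and the liquid goes into the truck freezer at −20°C. Keep it frozen until your next run, then use it as the input to the kit's first step.

Begin with the collared animals, using their pellets to fix a shaking time and force for all crews. Divide uncalled loci by 900 for each sample, and look at the poorest results and the pass rate. Equivalence to tissue is unproven, so also check the calls against those animals' biopsy records.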